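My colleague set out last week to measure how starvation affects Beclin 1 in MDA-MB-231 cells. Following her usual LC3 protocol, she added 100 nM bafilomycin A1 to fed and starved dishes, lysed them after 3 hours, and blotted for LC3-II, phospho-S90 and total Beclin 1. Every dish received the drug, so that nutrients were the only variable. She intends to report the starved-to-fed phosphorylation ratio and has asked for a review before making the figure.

The experiment needs repeating with drug-free dishes. Treating everything alike seems fair, but bafilomycin at this dose and time is itself a stimulus for S90 phosphorylation. Her fed reference is therefore likely to be elevated, and her ratio could make a substantial starvation response appear slight. A band in that lane would not, by itself, mean spent medium or a bad antibody. Arithmetic cannot rescue the present data, because the resting level was never measured and the two effects need not be additive.

I recommend the following repeat.

1. Plate four groups: fed, starved, fed plus drug, and starved plus drug. Expect phospho-S90 above baseline in the last three, not necessarily equally, and the most LC3-II in the last.
2. Define P as phospho-S90 divided by total Beclin 1. The figure should show P(starved)/P(fed) from dishes that never saw bafilomycin. This is the correction that matters most.
3. Show P(fed plus drug)/P(fed) beside it, labeled as the inhibitor's own effect.
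4. Include two more fed groups, given 5 mM N-acetylcysteine for 1 hour before bafilomycin or vehicle. This scavenger can prevent the induction, which suggests that blocking the vacuolar ATPase acts through reactive oxygen species. Keep it out of the main groups, where it could disturb autophagy.
5. For flux, normalize LC3-II to loading and take the treated-minus-untreated difference for each medium. Also look for p62 loss without drug, because extra S90 phosphorylation could conceivably exaggerate basal flux. That bias remains hypothetical.
6. Should the inhibitor do nearly as much as starvation, test briefer incubations and keep one that traps LC3-II while barely moving S90. An S90A construct will settle doubts about band identity.

She should rely on her own controls for magnitude and cause. The effect is documented in few cell lines, without firm numbers, and the oxidative account is provisional. Switching lysosomal inhibitors would require the same checks.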